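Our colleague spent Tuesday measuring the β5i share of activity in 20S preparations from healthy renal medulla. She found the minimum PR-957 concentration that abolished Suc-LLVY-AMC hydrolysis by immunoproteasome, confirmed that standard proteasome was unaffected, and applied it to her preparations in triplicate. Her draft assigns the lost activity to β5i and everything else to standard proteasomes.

The second assignment is unsupported. Kidney can contain β1–β2–β5i particles, which require more PR-957 than either immunoproteasome or β1i–β2–β5i. Whatever activity they retained has been labelled standard, so her β5i share is a lower bound. She should titrate purified β1–β2–β5i and standard proteasome under her assay conditions, then repeat the measurement at a concentration that fully inhibits the former and spares the latter. Those curves will also test the sensitivity difference, for which evidence is still thin. Meanwhile, the draft should say that the remainder may include incompletely inhibited intermediates.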